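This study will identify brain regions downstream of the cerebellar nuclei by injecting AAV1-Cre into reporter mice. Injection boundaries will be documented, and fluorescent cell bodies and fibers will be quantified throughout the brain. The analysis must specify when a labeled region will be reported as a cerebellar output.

Labeling arises wherever even a little Cre reaches the reporter. Experience with AAV1-eGFP-Cre in Ai14 mice is that apparently contained cerebellar injections tend to infect some parabrachial neurons too. Neither clean boundaries nor agreement between animals will therefore establish cerebellar origin. We will inspect the whole ipsilateral parabrachial nucleus and its projection fields in every brain. Targets established by conventional tracing will be reported normally. Unexpected regions receiving parabrachial input, including reuniens and amygdala, will be classed as unresolved until independent tracing confirms each proposed connection.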